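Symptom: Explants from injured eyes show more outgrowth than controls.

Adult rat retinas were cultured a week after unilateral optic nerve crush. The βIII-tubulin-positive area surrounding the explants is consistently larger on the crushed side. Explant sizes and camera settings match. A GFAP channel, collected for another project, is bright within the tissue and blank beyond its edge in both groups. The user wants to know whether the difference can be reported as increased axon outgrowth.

Likely cause: The injured retinas have produced more axon outgrowth.

Reasoning: Tubulin area overstates growth when Müller cells and astrocytes leave the explant, because some of them also express βIII-tubulin. This is a particular concern after retinal ischemia, which increases their migration. In such cultures, the remedy is to count only GFAP-negative axons crossing a line 200 µm from the tissue.

Here, the glial marker GFAP is absent from the measured region in both groups. Its brightness inside the explants shows that the stain worked. Migrating glia therefore do not explain the extra signal, and area is a valid readout.

Action: Keep the existing analysis. Use one threshold for all images and measure around the full circumference, blind to treatment. Take the mean of about five to eight attached explants for each retina, and compare each crushed eye with its fellow eye. Report the result as increased axon outgrowth area in culture. Whether axons regenerate within the animal's optic nerve is a separate question.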